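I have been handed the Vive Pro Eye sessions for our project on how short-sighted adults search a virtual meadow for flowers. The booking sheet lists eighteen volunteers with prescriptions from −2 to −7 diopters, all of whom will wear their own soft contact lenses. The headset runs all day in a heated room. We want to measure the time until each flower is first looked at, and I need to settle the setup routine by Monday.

Do these prescriptions call for special fitting? The trouble I remember arises when glasses push the headset's rubber flaps against its lenses and cover the infrared illuminators, sometimes with the view still clear. That calls for folding the flaps down, along with warming the headset against fog. But everyone here wears contacts, so there are no frames to push anything, and the headset is already warm. Contact wearers track about as well as people needing no correction. I will fit the headset normally, calibrate, run the usual validation, and start recording.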